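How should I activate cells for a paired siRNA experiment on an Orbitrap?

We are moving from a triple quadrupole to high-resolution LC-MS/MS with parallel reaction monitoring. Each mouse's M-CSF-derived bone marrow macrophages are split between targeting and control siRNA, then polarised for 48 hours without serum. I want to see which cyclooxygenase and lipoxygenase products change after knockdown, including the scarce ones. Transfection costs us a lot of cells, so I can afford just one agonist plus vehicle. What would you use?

Most people would reach for A23187, at 2.5 µM for 15 minutes. In polarised mouse marrow macrophages, however, it can be a feeble trigger, and neither pairing nor accurate mass will recover products the cells barely made.

I'd spend those wells on sterile-filtered Staphylococcus aureus-conditioned medium, which tends to produce considerably more across the COX, 5-LOX, 12-LOX and 15-LOX classes. Get a single lot and dilute it to 1% v/v on the cells, in PBS plus 1 mM calcium chloride. Incubate for 3 hours at 37 °C, with 1% uninoculated broth as the vehicle for both siRNAs in each phenotype. Quench the supernatant in two volumes of ice-cold methanol spiked with deuterated standards. After more than 2 hours at −20 °C, spin, acidify and clean up on C18.

Reports from different groups don't all agree, so try it on your control-siRNA cells first. Protein-normalised amounts divided by vehicle amounts should clearly exceed one for each class, a cell-free blank should contribute little, and the cells should stay viable. Retune concentration and timing if the response or survival is poor. Then calculate knockdown effects within each mouse.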